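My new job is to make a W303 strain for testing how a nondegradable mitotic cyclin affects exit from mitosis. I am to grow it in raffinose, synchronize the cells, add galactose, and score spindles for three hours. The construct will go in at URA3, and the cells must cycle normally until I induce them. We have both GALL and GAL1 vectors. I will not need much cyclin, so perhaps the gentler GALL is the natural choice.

The spindles I score will reflect cyclin made after galactose plus whatever built up during the preceding hours in raffinose. Since this cyclin escapes its normal destruction, that early contribution could disturb the cells before I even synchronize them.

So I need the lowest output in raffinose, and induced strength is no guide to that. GALL is some 50 times weaker in galactose but leaks more in raffinose than full-length GAL1. It also fluctuates and starts to fade about halfway through a three-hour course. GAL1 is slower to start but steadier, and I can allow for the lag.

I should not take comfort from a clean glucose culture or a dark degron reporter, as both would hide the leak. If someone offers another promoter, I will want to see it driving a stable reporter in my raffinose medium.

If full induction proves harmful, I will first try a shorter galactose pulse. I will clone behind GAL1, verify a single integration, and keep the strain on glucose until I start the raffinose preculture.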